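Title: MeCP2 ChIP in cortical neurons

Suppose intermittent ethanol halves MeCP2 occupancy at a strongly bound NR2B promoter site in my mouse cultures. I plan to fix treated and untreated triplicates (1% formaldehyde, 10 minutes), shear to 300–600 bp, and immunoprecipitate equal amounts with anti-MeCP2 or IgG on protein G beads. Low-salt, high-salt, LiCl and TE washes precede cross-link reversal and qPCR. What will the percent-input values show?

Percent input corrects for how much promoter DNA enters each precipitation, but nonspecific sticking adds to the signal and does not cancel in a treated-to-untreated ratio. If background were a tenth of the untreated signal, a true halving would read as 0.55. It would need to approach half the signal to flatten the ratio to 0.75. That is unlikely at a strongly bound site after your salt and LiCl washes, and the IgG samples will show roughly how much there is.

Input also cannot correct for different cross-linking or recovery between groups. However, these are the same cell type, fixed and sheared alike, with equal chromatin loaded. Residual ethanol at culture doses is unlikely to alter fixation by 1% formaldehyde appreciably, and mimicking or erasing your effect would take a systematic twofold difference in recovery.

Expect the treated MeCP2 percent input to be about half the untreated value, or slightly above half before subtracting IgG, which should be low and similar in both groups. Absolute recovery depends on the antibody, but as an illustration, 1.0% would fall to about 0.5 to 0.55%. That corresponds to roughly one cycle later in input-normalised qPCR.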